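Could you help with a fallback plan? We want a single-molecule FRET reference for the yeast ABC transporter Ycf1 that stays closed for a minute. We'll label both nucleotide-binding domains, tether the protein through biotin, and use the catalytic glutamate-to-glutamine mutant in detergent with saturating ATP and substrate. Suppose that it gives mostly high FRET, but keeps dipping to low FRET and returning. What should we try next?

Your mutation removes one way of reaching the open state, while FRET reports opening however it comes about. Where a second mechanism can supply an outcome, even a successful block can look ineffective. Fly memory neurons that have almost stopped spiking can still show normal calcium signals in their axons, probably because slow voltage changes let calcium in anyway.

For Ycf1, I would suspect that the domains are separating without hydrolysing ATP. The dips would then be no evidence of residual catalysis, and remaking the protein would waste your time. This mutation need not lengthen closure at all: bovine MRP1 stays closed for about 30 seconds with or without it, although mutant TmrAB has a closed half-life of about 24 minutes.

Try wild type with 1 mM orthovanadate, 5 mM Mg-ATP and saturating substrate. Use active enzyme, because vanadate traps ADP after hydrolysis. Wait for the high-FRET fraction to level off, and image with the ligands present. Since vanadate leaves some transporters mostly open, measure both closed occupancy and dwell time, with the mutant and untrapped wild type alongside. A usable trap should clearly outlast the untrapped protein and, for half the molecules to last your minute, average about 90 seconds after correction for bleaching.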